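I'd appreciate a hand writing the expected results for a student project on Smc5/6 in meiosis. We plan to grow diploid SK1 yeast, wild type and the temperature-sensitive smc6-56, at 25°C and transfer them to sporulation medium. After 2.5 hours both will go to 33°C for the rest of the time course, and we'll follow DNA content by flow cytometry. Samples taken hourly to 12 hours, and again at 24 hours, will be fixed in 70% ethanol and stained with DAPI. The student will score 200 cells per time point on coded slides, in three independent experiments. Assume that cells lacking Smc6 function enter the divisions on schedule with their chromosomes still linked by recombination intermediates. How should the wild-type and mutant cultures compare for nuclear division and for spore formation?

Heat can itself impair meiosis, but SK1 generally sporulates adequately at 33°C, and both strains receive the same shift, so temperature alone would not explain a mutant-specific failure. Both should replicate their DNA similarly. Linked chromosomes will then resist separation, while spore development, which is organised from the spindle poles, can still begin.

Expect wild type to become binucleate and then tetranucleate, mostly by roughly 8–10 hours, with plenty of four-spored asci at 24 hours. The mutant should attempt division on time but mostly retain one stretched or fragmented DAPI mass. It should form few normal tetrads, with spores often immature or empty and much of the DNA left outside them.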